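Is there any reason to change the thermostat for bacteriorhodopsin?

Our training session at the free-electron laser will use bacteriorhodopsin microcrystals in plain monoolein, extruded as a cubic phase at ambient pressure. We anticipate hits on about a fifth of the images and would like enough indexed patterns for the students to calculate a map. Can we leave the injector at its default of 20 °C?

Best answer: You can. Running warm does sacrifice nearly half the indexed patterns for A2A receptor microcrystals in the cold-tolerant EROCOC17+4/cholesterol matrix, where injection at 4 °C pays off at modest hit rates. Your crystals, however, sit in plain monoolein. Its cubic phase can crystallize below about 17 °C, so turning the thermostat down could spoil the flow and cover the students' images with sharp lipid rings. Keep both the syringes and the injector near 20 °C, and collect until the merged data support a map.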